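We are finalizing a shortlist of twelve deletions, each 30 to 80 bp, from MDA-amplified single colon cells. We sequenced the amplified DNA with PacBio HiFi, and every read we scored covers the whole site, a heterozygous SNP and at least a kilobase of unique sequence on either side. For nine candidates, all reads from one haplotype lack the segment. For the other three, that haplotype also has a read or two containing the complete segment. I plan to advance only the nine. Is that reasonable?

Yes, apply the strict rule as planned. It becomes costly with short reads, where a read barely crossing a breakpoint can be misplaced or left unclipped and then counted as reference. In those data, you would overlook one conflicting read and rely on a cell-specific support cutoff to contain false calls.

Your reads are accurate, anchored by long unique flanks, and show the entire segment. A clipping error cannot put dozens of missing bases back into a read. The conflicting reads are therefore good evidence of intact molecules from that haplotype, which is what you expect when a deletion arises during amplification. Set those three candidates aside.

For the remaining nine, carry on with the ordinary checks. Confirm that several independent reads support each junction, that the other haplotype never carries it, and that a well-covered bulk sample lacks it. Where unamplified DNA from a related clone exists, use it for confirmation. Sequencing the same MDA product again would not rule out a chimera formed early in the reaction.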